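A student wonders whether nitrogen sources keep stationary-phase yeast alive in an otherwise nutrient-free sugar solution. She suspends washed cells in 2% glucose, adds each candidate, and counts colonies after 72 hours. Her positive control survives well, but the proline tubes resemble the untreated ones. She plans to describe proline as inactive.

**Does the successful control justify her description?**

No. It shows that strong rescue is detectable, while other protection may remain hidden. Killing is already maximal around 10 mM glucose, and her 110 mM can conceal about three logs of rescue. She has shown only that she detected no protection at 2%.

**What should she do next?**

She should titrate glucose from 0 to 110 mM under fixed conditions, sampling closely up to 10 mM, because the evidence comes from a single genetic background. She should then retest at the lowest fully lethal dose alongside 110 mM, ensuring that the plateau is above her detection limit. If titration is impossible, 1.8 g/L is a reasonable start. Proline should go in at 1, 10 and 110 mM, with glucose-free controls, since poor nitrogen sources may need the highest level.

**How should she judge the outcome?**

At each glucose dose, she calculates log10(surviving fraction with proline / surviving fraction without), then estimates the difference with a confidence interval. Rescue only in low glucose is dose-dependent protection, provided the supernatant still contains glucose.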